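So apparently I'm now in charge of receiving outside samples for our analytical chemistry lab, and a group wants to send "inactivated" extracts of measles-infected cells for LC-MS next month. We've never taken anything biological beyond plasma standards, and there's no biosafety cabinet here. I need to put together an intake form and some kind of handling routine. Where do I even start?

Start with your institution's biosafety officer, and propose accepting only material with documented inactivation. Measles is highly infectious by air, so without a cabinet, all inactivation must happen in the sender's lab. Properly inactivated extracts can then be handled much like your plasma standards.

Keep the form to one page: contact, virus strain, cell line, sample list, solvent and chemical hazards, storage, and the exact inactivation conditions. Ask for evidence that the method leaves no culturable virus in comparable samples at an equal or higher load, with a positive control and detection limit. Comparable means infected cells, which can be harder to inactivate than free virus. Require a batch record and signatures from their PI and biosafety officer. Ask specifically about cold methanol extraction, which is designed to preserve metabolites and isn't proof of inactivation.

Approve the paperwork before anything ships, and request clarified extracts in sealed, surface-disinfected vials inside secondary packaging. On arrival, check labels, log them and store them in a dedicated box. Wear gloves, coat and eye protection, use the fume hood for solvents, and agree spill and waste procedures beforehand. Anything leaking or undocumented stays bagged while you call biosafety. Occupational health can advise on checking MMR status.

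Ask for autosampler-ready vials and an uninfected extract first, so you can rehearse the routine and catch detergents or salts that would spoil your LC-MS.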